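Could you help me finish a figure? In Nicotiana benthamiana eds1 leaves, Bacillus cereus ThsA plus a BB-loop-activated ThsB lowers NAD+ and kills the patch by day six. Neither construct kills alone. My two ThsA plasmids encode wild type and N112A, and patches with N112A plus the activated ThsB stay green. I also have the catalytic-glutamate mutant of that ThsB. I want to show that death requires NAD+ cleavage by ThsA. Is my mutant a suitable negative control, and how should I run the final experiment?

Your substitution, N112A, lies in the catalytic domain, and both ThsA constructs have an intact SLOG domain. Mutant controls become troublesome when they alter the SLOG pocket, since that domain appears to hold the enzyme off and damaging it can raise activity. You have disabled catalysis itself, so the ordinary comparison with wild type is the right one.

1. Pair each ThsA version with activated ThsB, with the glutamate mutant of ThsB, and with empty vector. Add patches of activated ThsB alone and empty vector alone. A constitutive NADase such as active SARM1 provides a positive control.

2. Start at an Agrobacterium OD600 of 0.4 per construct, making every mixture up to 0.8 with empty vector. Use several plants and rotate the patch positions.

3. Confirm that ThsB alone leaves NAD+ unchanged, because a green patch can still have lost some. If it causes depletion, dilute it until that stops, and use the same density for its dead counterpart.

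4. Harvest equal amounts of tissue at about 40 hours. Express NAD+ relative to the empty-vector patch, and check by immunoblot that N112A accumulates about as well as wild type.

5. Keep parallel patches for ion leakage from day three, and photograph and score them on day five or six.

6. Compare wild type with N112A in the presence of activated ThsB to test the need for catalysis. Compare active with dead ThsB in the presence of wild-type ThsA to test the need for signal. A mild NAD+ drop from unstimulated wild type is expected.

If strong depletion, leakage and death require both working enzymes, and the mutant proteins are present, you can conclude that death depends on signal-stimulated ThsA NADase activity. You need no further ThsA mutants for that claim.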